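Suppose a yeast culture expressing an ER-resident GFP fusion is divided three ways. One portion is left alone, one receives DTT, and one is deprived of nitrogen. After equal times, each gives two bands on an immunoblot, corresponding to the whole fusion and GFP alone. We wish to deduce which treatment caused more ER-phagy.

Let d be the fraction of reporter delivered to vacuoles, and p the fraction of that material cleaved. Neglecting loss of GFP itself,

R = free / (free + intact) = d × p.

It follows that

R(DTT) / R(starved) = [d(DTT) / d(starved)] × [p(DTT) / p(starved)].

The bands give relative delivery only if the last factor equals one. DTT can inhibit vacuolar proteolysis, lowering that factor. If p falls by a greater factor than d rises, the order reverses. Experimental support for reversal is sparse, and p has no established correction, so we need an observable without p.

Location provides one, because uncleaved GFP also fluoresces. Mark the vacuole lumen, calculate background-corrected vacuolar / whole-cell fluorescence, and subtract the untreated value. This estimate remains unvalidated and pH-sensitive.

Capture provides another. In fission yeast lacking Fsc1, autophagosomes accumulate unfused. Count those enclosing membrane rings, per cell, in electron micrographs of more than 50 cells per condition.

Rank by both observables in fission yeast. In budding yeast, use location alone, because DTT-induced ER whorls bypass autophagosomes.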